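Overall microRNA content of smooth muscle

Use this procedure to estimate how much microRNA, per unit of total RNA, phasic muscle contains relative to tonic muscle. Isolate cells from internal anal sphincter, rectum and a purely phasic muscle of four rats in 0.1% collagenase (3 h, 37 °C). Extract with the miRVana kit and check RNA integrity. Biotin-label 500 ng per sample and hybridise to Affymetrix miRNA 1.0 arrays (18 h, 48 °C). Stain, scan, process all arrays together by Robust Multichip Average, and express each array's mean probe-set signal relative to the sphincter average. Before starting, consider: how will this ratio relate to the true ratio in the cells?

Robust Multichip Average includes quantile normalisation, which gives every array the same distribution of probe intensities. Summarising probes into sets leaves only small differences between array means, so the ratio will be close to 1 whatever the cells contain. Even a true twofold difference in overall microRNA would be erased. Individual microRNAs can still show gradients by changing rank, although these need confirming by qPCR because normalisation, cross-hybridisation or chance could produce them.

To estimate overall content, add equal amounts of synthetic spike-in RNAs, detectable on the array, to each 500 ng sample before labelling. Omit quantile normalisation, scale to the spike-ins, and compare the summed, background-corrected rat microRNA signals.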